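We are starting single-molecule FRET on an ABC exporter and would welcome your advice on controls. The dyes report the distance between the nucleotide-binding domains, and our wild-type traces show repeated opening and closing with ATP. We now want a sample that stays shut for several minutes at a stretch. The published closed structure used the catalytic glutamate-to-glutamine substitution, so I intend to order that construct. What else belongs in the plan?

Order it, but treat it as a candidate. A state can dominate a structure while individual molecules keep leaving it, and this substitution greatly prolongs closure in some transporters but not at all in others. Also prepare wild type with 1 mM orthovanadate, which likewise works only for some proteins. Image both beside untrapped wild type in 5 mM Mg-ATP and saturating substrate, using illumination gentle enough for minutes of observation. Measure the closed fraction and dwell times, subtracting the bleaching rate from the rate at which dwells end. Keep a candidate only if it is mostly closed, clearly outlasts the control, and covers your required duration.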